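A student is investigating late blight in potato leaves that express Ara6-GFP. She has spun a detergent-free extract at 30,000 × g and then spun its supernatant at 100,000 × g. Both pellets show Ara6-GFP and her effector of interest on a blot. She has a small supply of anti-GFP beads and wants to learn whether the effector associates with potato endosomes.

**Which pellet deserves the beads first?**
She should immunopurify from the 30,000 × g pellet, without detergent. Effectors tend to co-purify mainly there, probably with compartments larger than textbook coated vesicles.

**Doesn't her blot make both equally promising?**
No. Bait and effector can sediment together on different vesicles, so the faster pellet may yield little effector after capture.

**How can she confirm the choice in potato?**
Support is qualitative and comes from Nicotiana benthamiana. She should capture both pellets from equal tissue, then compare eluted effector, both in total and relative to recovered bait.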